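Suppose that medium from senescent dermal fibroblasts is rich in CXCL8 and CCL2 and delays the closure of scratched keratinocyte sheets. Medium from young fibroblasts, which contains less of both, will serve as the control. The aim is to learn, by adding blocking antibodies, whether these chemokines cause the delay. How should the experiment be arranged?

Assume migration peaks at an intermediate chemokine level. Modest blocking then moves treated cells toward the peak, while heavy blocking carries both groups below it, hiding rescue. That model is unproven, but the outcome is established in Swan-71 trophoblast scratches.

It follows that keratinocytes need more than one dose. Test your planned dose and half of it, singly and paired, in both media, with matched isotypes. Read before the controls close, and score against antibody-free young-fibroblast medium. If the planned dose rescues less, or slows the control without rescuing, titrate down.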